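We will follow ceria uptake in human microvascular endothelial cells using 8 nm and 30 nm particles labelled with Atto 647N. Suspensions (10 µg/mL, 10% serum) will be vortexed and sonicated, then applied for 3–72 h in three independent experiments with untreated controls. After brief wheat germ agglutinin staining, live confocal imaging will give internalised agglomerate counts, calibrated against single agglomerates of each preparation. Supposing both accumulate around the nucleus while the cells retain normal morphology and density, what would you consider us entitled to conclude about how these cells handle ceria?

Let's start with what we see, which is dye on ceria, and ask whether the label could change how the cells respond. To mislead us, it would have to mask enough reactive surface to make a damaging particle look harmless. An 8 nm particle has roughly 200 nm² of surface, and each dye covers roughly 1–2 nm², so ordinary light labelling leaves most of it available. In 10% serum, both labelled and unlabelled particles also acquire a protein coat that largely governs their contact with cells. A modest shift in toxicity is possible, but a different overall response at 10 µg/mL is unlikely.

Next we ask whether the signal could be released dye, since free Atto 647N can stain mitochondria near the nucleus. With covalently labelled, washed particles, that should be minor, and mitochondrial networks would look different from discrete agglomerates. Wheat germ agglutinin outlines the membrane, letting us separate internal objects from those stuck outside.

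Finally, our counts are in agglomerate units. Calibrating each preparation handles brightness differences, but the agglomerates may differ in mass and settling rate, so we cannot read a count difference as a pure effect of primary particle size.

We can conclude that these cells internalise both ceria preparations and accumulate them around the nucleus, consistent with endolysosomal trafficking, without overt damage or cell loss at this dose over 72 hours. We would describe the particles as labelled, and leave compartment identity and subtler effects, such as oxidative stress, to specific assays.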